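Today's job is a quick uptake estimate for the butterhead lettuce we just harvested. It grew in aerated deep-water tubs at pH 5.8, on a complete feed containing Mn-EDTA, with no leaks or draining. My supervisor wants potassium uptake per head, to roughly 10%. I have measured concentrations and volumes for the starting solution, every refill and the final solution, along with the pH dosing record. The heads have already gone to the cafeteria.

Do I need tissue for this? I would if the question concerned manganese, because half or more of what leaves the water can fail to turn up in the plants, even when it is chelated. But I have been asked about potassium, whose budget normally closes to about the accuracy requested. The solution records will do.

I will total concentration × volume for the initial fill and refills, add any potassium from pH adjustment, and subtract final concentration × final volume. Dividing by the number of heads gives the estimate I will send.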